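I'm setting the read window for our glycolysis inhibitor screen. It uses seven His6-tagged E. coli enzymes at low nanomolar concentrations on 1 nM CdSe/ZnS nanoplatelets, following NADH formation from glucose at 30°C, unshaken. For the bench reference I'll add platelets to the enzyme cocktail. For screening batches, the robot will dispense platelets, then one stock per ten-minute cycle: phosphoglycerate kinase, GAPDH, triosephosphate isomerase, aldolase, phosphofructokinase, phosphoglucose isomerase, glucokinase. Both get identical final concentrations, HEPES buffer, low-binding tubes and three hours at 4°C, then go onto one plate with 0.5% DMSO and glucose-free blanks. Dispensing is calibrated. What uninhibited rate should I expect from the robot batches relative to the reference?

Your two preparations have the same ingredients, so any rate difference has to come from their histories. Calibrated dispensing and matched tubes make unequal delivery or wall losses unlikely, while the shared plate, DMSO and blanks take care of the readout. The robot's extra hour could cost a dilute enzyme some activity, but if it is spent cold, I would expect little effect beside the three hours both preparations already receive.

Assembly order is harder to dismiss. His6 tags bind the zinc-rich surface quickly and tightly, and oligomeric enzymes carry several tags, allowing them to bridge platelets into clusters. At low nanomolar concentrations in an unshaken well, much of your flux may depend on intermediates being consumed within those clusters. In the cocktail, all seven enzymes compete for bare surface together. On the robot, each gets ten minutes to occupy it before the next arrives, and with only 1 nM platelets, space may become limiting.

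Your sequence gives first choice to phosphoglycerate kinase, a monomer that cannot bridge platelets and acts after NADH is formed. GAPDH and the next enzymes then build the clusters, leaving phosphoglucose isomerase and glucokinase to attach at the outside or remain in solution. That risks weakening the entry steps on which all the signal depends. Would three hours at 4°C erase the difference? I doubt it, because an enzyme held by several tags exchanges slowly, especially in the cold. Early bridging could instead produce larger, more effective clusters, which makes the direction less certain than the mismatch itself.

I would expect the robot batches to run slower, with a longer lag. Use roughly half the reference rate as a provisional planning figure, recognising that the stated facts cannot fix the ratio and a severalfold loss is plausible. I am moderately sure of the direction, although labs have had mixed results on the effect of assembly order. Before fixing the window, record one full uninhibited progress curve from a robot batch alongside the reference, and choose your read times from the robot batch's linear region.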